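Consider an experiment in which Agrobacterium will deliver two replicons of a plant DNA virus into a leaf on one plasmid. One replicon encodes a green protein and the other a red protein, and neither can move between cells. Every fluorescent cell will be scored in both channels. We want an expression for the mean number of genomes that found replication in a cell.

Assume independent Poisson founders with colour means a and b. Green-only (G), red-only (R) and double-positive (B) cells have probabilities (1 − exp(−a))exp(−b), (1 − exp(−b))exp(−a) and (1 − exp(−a))(1 − exp(−b)).

Dividing gives B/R = exp(a) − 1, so a = ln(1 + B/R). Likewise, b = ln(1 + B/G).

For a fixed total, double-positives peak when a = b, so assuming equality yields only a lower bound. Linked replicons can contribute very unequally, leaving that bound up to about half too low. Although accuracy against known founder numbers isn't established, count all three classes and report the total, a + b, with green's share, a/(a + b).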